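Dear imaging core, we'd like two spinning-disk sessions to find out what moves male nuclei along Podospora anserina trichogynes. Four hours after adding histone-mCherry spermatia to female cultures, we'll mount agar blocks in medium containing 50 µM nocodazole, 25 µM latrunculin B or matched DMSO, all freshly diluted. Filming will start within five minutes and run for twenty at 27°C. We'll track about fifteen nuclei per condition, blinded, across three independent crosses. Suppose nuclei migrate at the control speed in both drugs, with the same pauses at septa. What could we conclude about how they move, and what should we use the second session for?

Unchanged speed and unchanged pauses would look like evidence that neither microtubules nor actin move these nuclei. That reading depends on the drugs having removed those filaments inside the trichogynes while you were filming, and nothing in the design shows that they did. Histone-mCherry reports only where the nuclei are.

Fresh dilutions make degraded working solutions unlikely, matched DMSO covers the solvent, and blinded tracking across three crosses should reveal a large effect. None of that establishes delivery. The drugs must reach hyphae on or within an agar block, which dilutes them, then cross the wall and disassemble the filaments, all within five to twenty-five minutes. Diffusion through a millimeter of agar takes on the order of that whole window. Exposed trichogynes may be reached sooner, but fungi vary in their sensitivity to nocodazole, and stable microtubules can outlast a short treatment. High concentrations in the mounting medium are therefore no guarantee.

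There are real biological alternatives. Either filament system might suffice when the other is lost, or the nuclei might be carried by cytoplasmic flow. But movement identical to the control, right down to the septal pauses, is also exactly what ineffective treatment predicts. You could conclude only that these exposures did not detectably alter migration. Moving straight to combined drugs or another mechanism would risk a second uninterpretable negative.

Use the second session to establish whether the drugs work in this preparation. Mount blocks exactly as before and image microtubules and actin in the trichogynes themselves, against DMSO, across the same time window. Use females expressing tagged tubulin and Lifeact if you have them, or otherwise fix and stain treated blocks. If filaments persist, disregard the first result for that drug and repeat the tracking with longer exposure, thinner blocks or another inhibitor such as benomyl for microtubules. If each drug clears its target while nuclei keep moving, neither system is individually required over that interval, and treating with both together becomes the right next experiment.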